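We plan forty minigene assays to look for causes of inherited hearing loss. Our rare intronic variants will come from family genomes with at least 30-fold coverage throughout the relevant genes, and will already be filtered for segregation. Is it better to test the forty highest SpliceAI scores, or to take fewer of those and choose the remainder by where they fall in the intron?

Poor intronic coverage is the usual objection to such searches, but your depth answers it. What matters more is that the first option lets a single measure veto every candidate, so true cases that it handles badly disappear as a group. Protein biochemists meet this when they insist that two partners each pull down the other, although genuine membrane complex subunits often manage only one direction.

For you, the missing group would be branchpoint variants. Their SpliceAI scores are often modest and can be zero, so accepting lower scores cannot recover them all, and you might wrongly dismiss the responsible gene.

Take the second option, with the positions defined precisely. Combine experimental and predicted branchpoint maps, and select substitutions or deletions hitting a branchpoint or the two bases upstream. Rank these on their own, starting with whole-motif losses and changes at the branchpoint or −2. Add variants creating an acceptor dinucleotide, even a weak one, between branchpoint and natural acceptor. Guarantee both groups some of the forty assays regardless of SpliceAI.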